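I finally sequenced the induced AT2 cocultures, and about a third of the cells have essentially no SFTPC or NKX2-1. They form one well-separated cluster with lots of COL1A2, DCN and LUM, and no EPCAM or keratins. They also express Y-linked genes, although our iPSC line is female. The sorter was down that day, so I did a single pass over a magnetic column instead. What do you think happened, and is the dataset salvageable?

Those cells are almost certainly your support fibroblasts, carried through the column, and the dataset is very likely salvageable. COL1A2, DCN and LUM without EPCAM or keratins identify fibroblasts, and the Y-linked genes rule out your female iPSCs having changed fate. Check that your feeders are male (MRC-5 is, for example). If they are recorded as female, STR profile both stocks for a mix-up.

A single magnetic pass is usually less pure than a sort. Fibroblasts get trapped in clumps and leftover matrix, especially when the column is overloaded or lightly washed.

To rescue the data, I'd do the following:

- Confirm that RPS4Y1, DDX3Y and EIF1AY are essentially confined to that cluster. XIST is a less reliable guide because female iPSCs often lose it.
- Estimate ambient RNA with SoupX or CellBender before removing the fibroblasts, since stray collagen transcripts could look like EMT in your AT2 cells.
- Run a doublet caller, and drop cells with substantial epithelial and fibroblast expression together. If it's ambiguous, souporcell can separate the two genotypes from your existing reads.
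- Remove the cluster, then redo variable gene selection, PCA and clustering on the epithelium, checking that NKX2-1, SFTPC, SFTPB and LAMP3 look as expected. Keep any Y-negative epithelial cells with low SFTPC and high KRT17, as feeders such as MRC-5 can induce this transitional state, which a feeder-free control would help confirm.

The main cost is a third fewer cells, which matters mostly for rare populations. If you compare with earlier sorted samples, treat the isolation method as a batch effect and be cautious about differences in matrix or stress genes. I'd only repeat the experiment if too few epithelial cells remain or the isolation method coincides with your experimental condition.

Next time the sorter is down, digest the matrix fully, add DNase, filter through a 40 µm strainer and run the EPCAM-positive fraction over a second fresh column. Check a small aliquot on an analyzer before loading, aiming for over 90% purity. Keep the fibroblast data too, as they may show which signals the feeders are supplying.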